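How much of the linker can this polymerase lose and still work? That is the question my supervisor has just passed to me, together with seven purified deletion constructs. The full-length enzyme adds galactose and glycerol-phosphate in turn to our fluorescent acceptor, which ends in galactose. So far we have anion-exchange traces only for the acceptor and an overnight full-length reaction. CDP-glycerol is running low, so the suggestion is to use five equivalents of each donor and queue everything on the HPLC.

Five equivalents allow about five repeats per acceptor on average, and that is just where the column can be blind. The earlier shift from each galactose offsets the later shift from each glycerol-phosphate. Even a healthy construct might appear to do nothing, and flattening the gradient may not help.

So I'll read these reactions by PAGE and save donor by shrinking the volumes. Each tube gets 50 nM enzyme, 250 µM acceptor and both donors at 5 mM. Quenched samples go 1:1 into 2 M sucrose and onto a 25% gel, once I've seen that known short products resolve from acceptor there. I'll scan the tag, then develop with Alcian blue and silver.

For comparison I need untreated acceptor, full-length enzyme, each donor alone, and mixtures lacking enzyme or acceptor. A deletion passes if its ladder or smear requires acceptor and is distinct from the starting material and single-transfer product.

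I'll keep the HPLC for ambiguous constructs, supplying CDP-glycerol alone. With this acceptor, that should give a later peak, although it would prove only one transfer and leave polymerization unsettled.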